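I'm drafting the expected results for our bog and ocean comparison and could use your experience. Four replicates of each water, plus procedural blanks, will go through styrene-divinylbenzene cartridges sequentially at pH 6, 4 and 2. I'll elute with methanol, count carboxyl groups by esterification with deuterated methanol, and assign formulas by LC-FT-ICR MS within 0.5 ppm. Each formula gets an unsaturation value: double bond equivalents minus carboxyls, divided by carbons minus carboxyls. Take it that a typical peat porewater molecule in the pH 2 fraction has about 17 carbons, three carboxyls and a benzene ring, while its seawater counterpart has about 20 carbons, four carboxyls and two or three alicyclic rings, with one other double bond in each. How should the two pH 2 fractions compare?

I'll start with the arithmetic. The peat molecule has eight double bond equivalents: four from benzene, three from carboxyls and one more. That gives 5/14, or 0.36. The seawater molecule has seven or eight, giving 3/16 to 4/16, or 0.19–0.25.

If this comparison misled me despite clean blanks and tight replicates, I would first suspect undercounted carboxyls, since incomplete labelling leaves their double bonds assigned to the skeleton. Missing one in seawater alone would raise its value to 0.24–0.29, still below peat. I would need to miss about three of its four, while counting peat correctly, to close the gap. That is unlikely with the same chemistry applied to both.

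Could size alone create the difference? Giving the peat molecule the marine denominator yields 5/16, or 0.31, which is still higher. Size contributes, but most of the gap comes from the extra unsaturation in the peat skeleton.

I would therefore expect the peat pH 2 fraction to centre near 0.36 and the seawater fraction near 0.19–0.25, with overlapping distributions. Peat should be roughly 1.4 to 1.9 times higher, consistent with aromatic versus alicyclic skeletons, despite similar carboxyl content per carbon.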